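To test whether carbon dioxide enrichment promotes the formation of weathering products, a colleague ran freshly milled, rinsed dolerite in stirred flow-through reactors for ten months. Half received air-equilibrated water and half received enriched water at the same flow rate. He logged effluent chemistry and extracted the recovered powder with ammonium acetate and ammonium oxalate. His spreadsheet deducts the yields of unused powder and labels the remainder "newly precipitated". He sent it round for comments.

That label needs to change. Milling probably creates easily dissolved surfaces and fines, and months in flowing water consume them, whether in a reactor or a column. Unused powder can therefore out-yield reacted powder despite rinsing. His remainder combines precipitation with the loss of that background, so even its sign is unreliable as a guide to new solids.

The useful comparison is enriched reactors against the air-equilibrated replicates, which were leached just as long. With identical extractions, he should multiply blank-corrected molarity by extract volume and by the ratio of reactor dry solids to subsample dry mass. He can then list acetate-extractable and oxalate-extractable moles before and after, and report the difference between treatments with its uncertainty. This is a relative effect on extractability, and could partly reflect faster removal of reactive surfaces.

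Cumulative effluent export minus feed inputs should stand alone as minimum release. Claims of precipitation need grain imaging and extract element ratios checked against the parent minerals. Until then, final yields only set a ceiling on the secondary material these reagents recover.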